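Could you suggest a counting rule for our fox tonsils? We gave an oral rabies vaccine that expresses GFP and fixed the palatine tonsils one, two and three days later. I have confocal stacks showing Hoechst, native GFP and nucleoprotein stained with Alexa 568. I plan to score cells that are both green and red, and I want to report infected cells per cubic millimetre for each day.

Let nucleoprotein (N) alone decide which cells are infected. The markers coincide on day 1, but from day 2 N accumulates and some strongly stained cells lack GFP, so your rule would selectively undercount later days.

Find foci in the red channel. Count nucleated cells with cytoplasmic N above a threshold set from unvaccinated and secondary-only controls, then divide by the whole surveyed volume, including empty regions. Record GFP afterward for each cell. The evidence for this mismatch is only qualitative, so measure the GFP-negative fraction on each day.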